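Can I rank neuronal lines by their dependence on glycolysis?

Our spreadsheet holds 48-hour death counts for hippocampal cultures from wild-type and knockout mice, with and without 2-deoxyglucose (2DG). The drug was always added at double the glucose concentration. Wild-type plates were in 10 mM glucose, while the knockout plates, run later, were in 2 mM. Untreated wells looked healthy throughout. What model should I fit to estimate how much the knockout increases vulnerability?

Best answer: Neuronal death at a constant glucose:2DG ratio can increase as absolute glucose decreases, even where untreated cells thrive. Your knockouts therefore received less inhibitor but possibly the harsher treatment, and no model can separate that from genotype here. The concentration effect is too poorly quantified to subtract.

Rerun both genotypes together at 10/20 mM, which can spare wild-type survival, and at 2/4 mM. Include glucose-matched controls with mannitol replacing 2DG. Calculate treated minus control dead fractions across independent preparations, and compare genotypes only within the same mixture.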